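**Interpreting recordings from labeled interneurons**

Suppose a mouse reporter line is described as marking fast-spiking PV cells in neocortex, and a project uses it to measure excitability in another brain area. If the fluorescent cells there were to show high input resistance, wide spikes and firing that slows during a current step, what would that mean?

A line's published physiology belongs to the region where it was measured. Young G42 mice show just this contrast between neocortex and anterior piriform cortex.

1. Record about five labeled cells locally and five in neocortex of the same slices, to control for conditions. Compare resistance, spike width and maximum rate.
2. If both groups depart from published figures, suspect technique, age or the line, which they share.
3. If only your area departs, the difference is regional. Stain for PV, since positive cells suggest a local variant, and plan from your own measurements.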